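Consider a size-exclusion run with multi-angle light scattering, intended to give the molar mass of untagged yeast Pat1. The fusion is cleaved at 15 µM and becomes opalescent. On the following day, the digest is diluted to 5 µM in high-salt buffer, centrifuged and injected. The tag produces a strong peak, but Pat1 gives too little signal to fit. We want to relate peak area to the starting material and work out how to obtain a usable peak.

Dissolve the condensates with arginine within an hour of their appearance, for the following reason.

Let C be the total protein concentration and S the concentration that stays dissolved beside droplets. Centrifugation removes droplets, so when C exceeds S, the soluble fraction is roughly f = S/C. Peak area is proportional to fC, which equals S. Pat1 condenses below 1 µM, so at 5 µM expect to lose most of it. Modest dilution leaves the peak just as small.

You must therefore raise S. Salt and glycerol do little for Pat1, whereas arginine works, perhaps by competing for contacts that salt leaves intact. Condensates also mature, needing more arginine after a day.

Treat fresh aliquots with 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal C. Estimate f on a gel as supernatant band intensity divided by that of an equal unspun volume. These doses are only starting points. Take the lowest with f near one, include it in the running buffer, and inject that day. Repeat at a second dose, because arginine may weaken oligomers.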